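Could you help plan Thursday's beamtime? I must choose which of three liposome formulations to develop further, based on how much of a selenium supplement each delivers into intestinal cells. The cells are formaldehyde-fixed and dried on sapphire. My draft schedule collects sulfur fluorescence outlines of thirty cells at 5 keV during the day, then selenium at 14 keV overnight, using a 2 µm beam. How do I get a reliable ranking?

Swap your shifts, so that all thirty selenium maps are finished before any of those cells sees 5 keV. A low-energy scan can contract a cell despite fixation and drying. On your schedule, liposomes stuck to the edge could be carried inside the recorded outline, and the stickiest formulation might win. Aligning on a substrate mark would not help, because the mark stays put while the cell deforms.

1. Before exposure, photograph every chosen cell. Set focus and dwell on spares.
2. Save full spectra during the 14 keV shift. If zinc already outlines the cells, cancel the second shift.
3. Otherwise, collect sulfur overnight, as quickly as a clear boundary allows, since contraction can happen mid-scan.
4. Fit the spectra and align on a fiducial. Where sulfur and zinc edges disagree by over about 2 µm, draw the boundary from the initial photograph.
5. Rank the formulations using those verified boundaries.

Not every lab sees this effect, and its cause is unsettled. Rephotograph your cells afterwards and measure whether they changed.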